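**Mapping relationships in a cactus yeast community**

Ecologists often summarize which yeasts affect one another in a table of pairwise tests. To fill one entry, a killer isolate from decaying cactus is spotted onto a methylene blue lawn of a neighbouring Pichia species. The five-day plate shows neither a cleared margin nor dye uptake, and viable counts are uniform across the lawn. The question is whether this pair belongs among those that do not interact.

Three measures of growth and survival cannot exclude a change in form. Toxin-exposed yeast sometimes remain viable and later build a white, elevated halo enriched in long cells. How often this happens in nature is unknown.

Before filling the entry, continue incubation, taking two weeks as a tentative limit. Include the producer's cured derivative, or another matched toxin-free strain if the gene is chromosomal. By microscopy, compare the ratio of elongated to ordinary cells at both spot margins and far away. Count extra elongation as toxin-dependent only if the control margin lacks it.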